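Antibody assays for ANGPTL3 are often meant to estimate how much of this blood protein can inhibit a lipase. Inhibition needs a three-chain assembly, but ordinary assays also detect the single chains that appear to predominate in serum. The active pool is consequently overstated.

Protease protection is meant to measure protein that bacteria inject into cells, by digesting whatever remains outside. Yet protein in engulfed bacteria also survives. A cell line that engulfs more may seem to receive more injection, and uptake possibly explains the whole difference. Each method gathers several contributions under the name of one.

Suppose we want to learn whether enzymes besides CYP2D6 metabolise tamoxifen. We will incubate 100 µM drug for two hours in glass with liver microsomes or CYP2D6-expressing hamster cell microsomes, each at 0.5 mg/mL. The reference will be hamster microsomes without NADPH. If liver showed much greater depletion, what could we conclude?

Missing tamoxifen is the pooled signal here, and non-metabolic loss is its uninvited contributor. Like bacterial uptake, that contribution varies between the very things being compared. Liver microsomes can lose about half the drug without NADPH, against a tenth or a fifth for hamster microsomes. Adsorption is suspected, but the difference is unexplained. The surplus would be wrongly credited to additional liver enzymes.

We could conclude nothing about those enzymes. Glass and matched protein leave room for a background gap of tens of percentage points, enough to create the entire liver turnover. Report only the percentage of parent recovered, state that the fraction metabolised is undetermined, and offer no provisional value. Then repeat with each preparation both with and without NADPH, taking differences only within a preparation. As with the active protein, a specific measurement helps: quantify metabolites against authentic standards, correcting for any already present in the tamoxifen stock.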